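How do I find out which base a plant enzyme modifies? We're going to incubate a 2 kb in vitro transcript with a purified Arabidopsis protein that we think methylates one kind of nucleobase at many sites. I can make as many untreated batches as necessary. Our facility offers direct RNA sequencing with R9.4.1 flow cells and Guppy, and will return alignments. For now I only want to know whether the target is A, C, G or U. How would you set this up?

Best answer: Compare each position with untreated RNA and rank the changes. Avoid simply adding up errors for each letter. In synthetic RNA on your platform, m1A and m6A can leave those sums looking normal, and biotinylated cytidine raises them mostly at U, just like pseudouridine. You could miss your enzyme's activity, and a rise needn't mark the modified base.

Here's the workflow.

1. Sequence the treated RNA and two independently made untreated batches. Also make a standard from your template, with one part biotinylated CTP to two parts CTP.
2. For every position in each sample, work out mismatches / (matches + mismatches).
3. Normalize against the untreated rate at that same position. I'd begin by subtracting it, although which formula works best is still open.
4. Sort from largest to smallest, and count the reference letters in the top 100 and bottom 100.
5. Pick out the letter enriched in the top set compared with the bottom set.
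6. Do this for the standard first, with its pooled rates alongside for comparison. Then rank one untreated batch against the other to see how much enrichment appears without modification.

Ranking returns A for m1A and m6A, C for m5C, hm5C and biotinylated cytidine, and U for pseudouridine. That knowledge comes from one template with abundant modification introduced during transcription, so your enzyme-treated RNA is a new application. Success below the one-to-two proportion isn't established, and a good standard won't prove your enzyme modifies enough sites. A flat result therefore doesn't mean the protein is inactive.

Also, a C result won't say which cytidine modification you have. If the protein might methylate the ribose instead, use mass spectrometry: ranking fails on partial 2′-O-methylation, and at full substitution it misses G and mistakes C for A.

If the standard doesn't return C, or the untreated pair gives similar enrichment, switch to mass spectrometry as well. Otherwise, rank your treated sample and follow up the enriched base as the candidate target.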